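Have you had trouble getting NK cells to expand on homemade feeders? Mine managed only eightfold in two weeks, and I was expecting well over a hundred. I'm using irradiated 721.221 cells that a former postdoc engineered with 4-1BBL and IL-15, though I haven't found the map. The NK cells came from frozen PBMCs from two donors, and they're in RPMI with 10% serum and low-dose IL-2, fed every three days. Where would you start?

I would start by staining the feeders for 4-1BBL and surface IL-15, alongside parental 721.221 cells if available. Inherited lines can lose transgene expression, and yours may make secreted IL-15, which generally supports expansion less well than the membrane-bound form. If expression is patchy, sort the positives or thaw an early vial. Test for mycoplasma too. If even early vials lack 4-1BBL, sequence the insert. Placing this type II protein after a secreted cytokine and a 2A peptide may prevent surface display, in which case rebuild with 4-1BBL first.

Cytokine supply is my next suspect. Try 100 to 200 IU/mL IL-2, replenished every two days, with or without 5 to 10 ng/mL IL-15. Use about two feeders per NK cell, restimulate on day seven, and split to keep cultures around 0.5 to 1 million cells/mL. A single stimulation often runs out in week two.

Rest thawed PBMCs overnight and check viability. Also calculate expansion from the starting CD56-positive, CD3-negative count. NK cells are only about a tenth of PBMCs, so eightfold growth in total cells could conceal much better NK expansion. If T cells dominate, deplete CD3 cells first.

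Next time, run both donors with your current conditions, higher IL-2, and higher IL-2 plus IL-15. If possible, include K562 feeders carrying membrane-bound IL-21 and 4-1BBL. If only those work, switch feeders, and if everything fails, try fresh PBMCs.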